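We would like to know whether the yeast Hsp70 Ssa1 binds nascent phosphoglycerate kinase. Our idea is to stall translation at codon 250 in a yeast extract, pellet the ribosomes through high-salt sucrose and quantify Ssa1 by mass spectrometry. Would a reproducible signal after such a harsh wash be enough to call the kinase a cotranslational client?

No, because the pellet also offers Ssa1 a whole ribosome to bind. Salt-washed human ribosomes bearing luciferase keep about one Hsp70 per five large subunits irrespective of chain length, and it crosslinks to ribosomal protein eL24. Yeast may differ, so test your preparation directly.

The most useful addition is chain-free 60S taken through the same wash. Blot it alongside short and long kinase complexes and intact 80S, probing for Ssa1 and a marker of each subunit. Matching Ssa1 levels per 60S would suggest that the chain contributes little.

In the proteomics, divide iBAQ abundances by the large-subunit average. Check that the kinase is near one and see how much 40S remains. Extend this to several stall positions covering unfolded and folded states. Crosslinking mass spectrometry can then locate Ssa1, although absent kinase links are informative only if the kinase links to something else, such as uL29.

Call the kinase a client if occupancy varies with length and Ssa1 contacts it directly. Treat a constant signal with purely ribosomal contacts as most likely background.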